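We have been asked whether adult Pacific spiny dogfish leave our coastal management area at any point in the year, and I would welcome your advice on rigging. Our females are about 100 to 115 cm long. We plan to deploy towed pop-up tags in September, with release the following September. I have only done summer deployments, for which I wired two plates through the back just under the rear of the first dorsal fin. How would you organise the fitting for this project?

Make one important change: shift the mount forward so that its leading wire runs through the cartilage at the foot of the first dorsal spine. Summer experience cannot validate a twelve-month attachment. In the closely related Atlantic spurdog, wires can slowly cut out of the thin muscle you have been using, which could end your tracks around March or April.

Begin by dissecting a dead female of matching size. No standard depth exists, so you need to see the cartilage and its distance from the backbone.

On deck, hold the silicone-backed plates below the fin with their forward holes over the spine's base. Drive a hollow needle across just where the spine starts, expecting more resistance than you are used to. Keep off the hard spine and vertebrae. Place a parallel needle through muscle at the rear holes, then wire the plates together. Leave only enough harness for the tag to trail clear of the fin.

Retention in Pacific dogfish is unproven, so investigate every premature report. Plates still hanging from a recovered tag suggest that the wires pulled out.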